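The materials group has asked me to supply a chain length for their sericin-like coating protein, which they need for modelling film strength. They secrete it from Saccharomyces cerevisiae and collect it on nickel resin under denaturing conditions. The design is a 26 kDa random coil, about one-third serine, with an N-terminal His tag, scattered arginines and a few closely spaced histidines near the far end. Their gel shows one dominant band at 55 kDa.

I should establish both ends of that band before giving them any length. I will order Edman sequencing, compare tag and target blots, and request a C-terminally tagged construct. The distance from the measured start to the designed end gives only the maximum length.

The high position is no reassurance, since O-linked sugars can more than compensate for a large piece lost by cleavage at an arginine. Nor is denaturing capture, because those distal histidines might hold a tagless fragment on nickel. Meanwhile, I will tell them that the chain may be shorter than designed.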